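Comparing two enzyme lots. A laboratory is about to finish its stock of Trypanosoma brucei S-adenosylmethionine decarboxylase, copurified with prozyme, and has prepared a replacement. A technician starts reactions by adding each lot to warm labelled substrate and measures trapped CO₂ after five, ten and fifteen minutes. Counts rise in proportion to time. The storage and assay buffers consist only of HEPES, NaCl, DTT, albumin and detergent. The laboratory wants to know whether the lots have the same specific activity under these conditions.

The order of additions matters when something in the reaction mix changes the enzyme's activity slowly. Putrescine appears to do this to the T. brucei enzyme, even at millimolar concentrations. To avoid underestimating its effect, one incubates samples with and without it for about two hours at 37°C and adds substrate last.

This comparison involves no putrescine at any stage. The complex with prozyme is already assembled, and the proportional counts show a steady rate. There is no activation to wait for, so the technician's measurements can be used as they stand.

For each lot, subtract the enzyme-free blank and fit counts against time. Convert the slope to moles of CO₂ per minute using the substrate's specific radioactivity and the efficiencies of trapping and counting. Divide by the mass of enzyme complex in the reaction to obtain specific activity. Compare the lots at the same substrate concentration and temperature, and judge any difference against the scatter among replicates. Record the buffer composition with the result, since the values describe basal activity.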